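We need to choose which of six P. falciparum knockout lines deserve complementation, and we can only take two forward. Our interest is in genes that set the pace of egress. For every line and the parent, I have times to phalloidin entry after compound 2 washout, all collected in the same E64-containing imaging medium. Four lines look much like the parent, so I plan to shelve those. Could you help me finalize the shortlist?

Poration times measured in E64 reflect the drug as well as the genotype. Although used to stop the final rupture, E64 can make the preceding steps take roughly twice as long, with more scatter. A gene acting through one of its targets could then appear irrelevant, even though every line received the same medium. Your four unremarkable lines may include the best candidate.

Repeat the timing before shelving anything. Hold each line in 1 µM compound 2 for the same period of 4–6 hours, then wash into 37°C medium without E64. Film from four minutes after washout, initially to thirty, and adjust the window from those movies. Score host rupture, retaining cells already burst as at or before the first frame and noting the fraction that never bursts. Shortlist the lines whose shift from the parent is largest and repeats across independent experiments. Rescaling the old times cannot recover a hidden difference.

Other groups' findings on the delay are mixed, and support for masking is limited. Run a separate E64 arm and check whether each knockout-minus-parent difference changes.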